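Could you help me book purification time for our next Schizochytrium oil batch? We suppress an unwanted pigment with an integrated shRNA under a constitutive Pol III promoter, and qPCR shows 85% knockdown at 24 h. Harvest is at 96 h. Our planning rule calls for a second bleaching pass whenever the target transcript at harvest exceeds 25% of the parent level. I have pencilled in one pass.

Book the second pass provisionally. Your 15% residual transcript will probably rise, because shRNA silencing in Schizochytrium weakens as a culture ages, even when the promoter looks constant. The host's lack of RNA-dependent RNA polymerase may be responsible, and the roughly 20% regained late by adding that enzyme serves as a rough correction. Taking off 20 points leaves 65% knockdown, while dividing by 1.2 leaves 71%. Residual transcript would then be 29–35%, above your limit. Smaller losses are possible, so measure the transcript at 96 h before releasing the slot.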